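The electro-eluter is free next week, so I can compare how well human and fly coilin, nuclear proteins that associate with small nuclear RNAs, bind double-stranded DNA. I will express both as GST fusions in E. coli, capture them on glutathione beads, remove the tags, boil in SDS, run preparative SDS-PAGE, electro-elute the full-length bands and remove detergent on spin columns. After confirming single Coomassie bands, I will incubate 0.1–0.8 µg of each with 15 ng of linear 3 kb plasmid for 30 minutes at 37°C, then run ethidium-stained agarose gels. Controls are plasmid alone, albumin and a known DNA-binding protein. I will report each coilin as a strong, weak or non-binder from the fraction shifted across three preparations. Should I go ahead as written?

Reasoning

Ethidium reports the position of any nucleic acid in the lane. Reading its signal as coilin affinity requires that the plasmid be the only nucleic acid present and that the protein's binding sites be free. A single Coomassie band establishes neither, because Coomassie does not reveal RNA or DNA.

The amounts themselves are workable. Fifteen nanograms of plasmid is about 8 femtomoles, against roughly 1.5 to 12 picomoles of coilin, so protein is in ample excess. The free band should be visible, although faint smears will limit scoring to the broad categories proposed.

That small DNA mass makes contamination important, however. An RNA-associated protein can pick up bacterial nucleic acid on lysis, and no step specifically removes it. Boiling in SDS should break the complexes, but nucleic acids also migrate towards the anode. Fragments running within the excised slice would be electro-eluted with coilin and could remain through detergent removal. Just 2% by mass in 0.8 µg of protein is 16 ng, as much as the plasmid. This could produce fluorescence resembling a shift, or rebind coilin and suppress a real one. The two coilins could carry different loads reproducibly across all three preparations, and none of the controls would reveal it.

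Denaturation could also distort the comparison, since removing SDS does not guarantee refolding. Much of coilin is disordered, which softens this concern, but its folded ends might recover unequally between species. The known binder only shows that the gel assay works.

The protocol should be amended before using the electro-eluter. Carryover is not certain, but it is plausible enough to put the ranking at real risk. Treat the bead-bound fusions with DNase and RNase and wash in high salt, confirming removal with protein-only ethidium lanes at the highest dose. Also keep some of each treated, cleaved preparation unboiled and assay it alongside, calling a coilin weak or non-binding only if both forms agree.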